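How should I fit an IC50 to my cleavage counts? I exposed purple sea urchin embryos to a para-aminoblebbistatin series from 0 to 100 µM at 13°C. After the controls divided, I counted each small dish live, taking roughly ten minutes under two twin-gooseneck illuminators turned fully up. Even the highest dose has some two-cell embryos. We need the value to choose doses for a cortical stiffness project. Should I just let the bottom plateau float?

Normally you would fit a logistic curve with a free plateau, but that assumes counting did not change the outcome. Your lamps may have done so. Para-aminoblebbistatin is described as photostable, yet 5–7 minutes of intense white fiber-optic light can release a 100 µM arrest and even allow complete division. Your fit could understate potency or suggest a resistant population that does not exist. There is no established correction, so collect new counts.

1. Prepare each concentration by adding stock to rapidly vortexed calcium-free seawater, keeping solvent equal throughout.
2. Add embryos about 60 minutes before first cleavage.
3. Put every treated dish in a dark incubator. This change matters most.
4. Watch a separate solvent dish for timing. If you must inspect a treated culture, take 200–300 µL, look briefly with dim transmitted light, and do not return it.
5. At one common time after the controls finish dividing, fix all doses under dim light.
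6. Count furrowing and completed division separately. Expect substantial furrows at 50 µM, mostly without division. At 100 µM, elongated or slightly indented cells with two nuclei still count as blocked.
7. Fit the divided fraction to y = bottom + (top − bottom)/(1 + (c/IC50)^h), where c is concentration and h is the slope parameter.

To see whether your old counts were affected, reserve some live embryos at 100 µM. Photograph a small sample, give it 5–7 minutes under your goosenecks, and photograph it again. Compare it with treated siblings kept dark at a matching temperature, and monitor lamp heating. Release is known only qualitatively, in this one species, and heat may contribute alongside the presumed drug inactivation.

Finally, try several exposure times on the stiffness rig. A dose that holds in darkness may stop holding while you position a probe under bright lamps.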